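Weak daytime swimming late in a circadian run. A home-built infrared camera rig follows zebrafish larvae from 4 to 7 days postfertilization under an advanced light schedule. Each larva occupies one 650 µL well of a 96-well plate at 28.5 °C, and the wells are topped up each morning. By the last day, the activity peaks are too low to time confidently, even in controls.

Suspect the open wells. Evaporation concentrates salts, and each top-up abruptly dilutes them and disturbs the fish. Next time, fill wells to the rim, dry the rims, and seal with optical qPCR film. Leave it on throughout, and set detection thresholds through it. Load spare larvae, because wells with bubbles can mistrack and must be excluded. Despite the apparent oxygen risk, sealed larvae show no evident harm and reportedly stay active longer. Steady salinity is an untested explanation, so if fading persists, check health, temperature, and the seal, then compare sealed and open sibling plates.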